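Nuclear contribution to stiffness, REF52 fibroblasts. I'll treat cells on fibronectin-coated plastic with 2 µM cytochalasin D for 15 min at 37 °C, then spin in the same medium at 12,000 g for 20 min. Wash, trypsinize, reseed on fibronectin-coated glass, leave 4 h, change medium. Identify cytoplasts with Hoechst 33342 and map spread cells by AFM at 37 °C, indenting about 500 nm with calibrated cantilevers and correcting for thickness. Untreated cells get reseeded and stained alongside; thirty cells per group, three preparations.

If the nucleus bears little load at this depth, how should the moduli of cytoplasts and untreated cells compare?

Enucleation with cytochalasin and centrifugation was developed on adherent cultured mammalian cells, notably fibroblasts. It relies on attachment strong enough to hold the cell body while the nucleus pulls out, a membrane that reseals, and a cytoskeleton that can rebuild without transcription. REF52 cells on fibronectin fit these requirements well, provided the spin is warm and directed to pull nuclei away from the substrate.

The main concern is that only the cytoplasts have been drugged and spun, so lingering damage could masquerade as a nuclear contribution. That would require actin to remain substantially disrupted at measurement. Cytochalasin D is reversible, however, and stress fibres generally return within roughly an hour of washout. Cytoplasts retain actin, myosin, mitochondria and protein synthesis, so four hours allows recovery while preceding their later decline. Spreading itself requires working actin and adhesions, which excludes badly damaged fragments. Any cells that kept their nuclei through the spin offer a convenient check in the same dish and should match untreated cells.

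Cytoplasts may also be thinner, making the glass contribute more to apparent stiffness. A 500 nm indentation into a region only 1 µm thick could inflate the modulus by roughly twofold or more, but the planned thickness correction addresses this. Residual error should be modest over the cell body and greatest at the thin margins, so comparable body regions give the cleanest comparison.

If the nucleus bears little load at this depth, cytoplasts and untreated cells should have similar corrected moduli, with broadly overlapping distributions and no systematic softening after enucleation. In both, the probe mainly deforms the actin cortex and stress fibres. That result would support a small nuclear contribution at about 500 nm, while leaving open a larger one under deeper compression.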